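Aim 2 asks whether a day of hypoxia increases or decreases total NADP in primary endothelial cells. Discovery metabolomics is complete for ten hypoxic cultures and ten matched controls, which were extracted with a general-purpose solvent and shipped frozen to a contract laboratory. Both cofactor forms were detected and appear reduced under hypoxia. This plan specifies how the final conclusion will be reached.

The discovery direction will remain provisional, because unequal cofactor loss or ion suppression can reverse it despite matching. We will screen precursors and NADP-dependent products for inconsistencies. Whatever they show, five new cultures per condition will undergo cold acidic extraction, neutralization after three minutes and same-day targeted LC-MS, with each form freshly calibrated. Separate extraction spikes must show recovery differences well below the claimed effect. The endpoint will be summed moles per protein, reported as a fold change with its confidence interval. This result will take precedence, and any discrepancy will be disclosed.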